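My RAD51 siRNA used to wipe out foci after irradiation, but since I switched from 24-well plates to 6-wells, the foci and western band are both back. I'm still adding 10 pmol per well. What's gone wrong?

You're most likely underdosing. A 6-well has about five times the area and medium of a 24-well, so your 10 pmol has gone from roughly 20 nM in 0.5 mL to 4 nM in 2.5 mL.

Use 50 pmol per well and scale the lipid too. For RNAiMAX, that means about 5 to 7.5 µL, with the complexes made in 250 to 500 µL of Opti-MEM and a final volume of 2.5 mL. Too little lipid can spoil the knockdown even with enough siRNA.

The next suspect is cell density. Seed five times your old cell number, aiming for 30 to 50% confluence at transfection. Rock the plate back and forth and side to side, since swirling piles cells in the middle, where they transfect poorly.

To check, run 10 and 50 pmol in 6-wells with the scaled lipid, alongside a non-targeting control and your original 24-well condition, then blot at 48 hours. You don't need to irradiate for this. If 50 pmol works, carry on with that. If only the 24-well works, titrate the lipid or try reverse transfection, pooling 24-wells for lysate in the meantime. If the 24-well fails too, try a fresh siRNA aliquot and fresh lipid.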